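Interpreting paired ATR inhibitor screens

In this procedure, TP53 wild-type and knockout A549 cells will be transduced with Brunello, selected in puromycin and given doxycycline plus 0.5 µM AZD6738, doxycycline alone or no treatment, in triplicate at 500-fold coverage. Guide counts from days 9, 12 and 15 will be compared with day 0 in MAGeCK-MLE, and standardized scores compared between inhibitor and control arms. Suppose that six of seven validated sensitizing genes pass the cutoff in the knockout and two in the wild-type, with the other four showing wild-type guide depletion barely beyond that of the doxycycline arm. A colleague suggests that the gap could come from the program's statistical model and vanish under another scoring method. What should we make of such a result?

The result should be taken as a real difference between the screens: under these conditions, the knockout background reveals the known sensitizers more readily than the wild-type does. A different scoring method is unlikely to erase it.

The colleague's suggestion would matter if the four missed genes were depleted to a similar extent in both backgrounds but fell on opposite sides of the cutoff because of variance estimates or score standardization. Here, however, their guides are barely more depleted with AZD6738 than with doxycycline alone in wild-type cells. The weak signal is already present in the counts, before any gene-level model is fitted. Other methods would start from those same counts, and would have almost no inhibitor-specific effect to find. Triplicates at 500-fold coverage, sampled on three days, also make it unlikely that chance concealed strong depletion of all four genes. Rescoring might move a borderline gene, but would hardly turn two hits into six.

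The pattern is biologically reasonable, too. Wild-type cells can arrest in response to Cas9 breaks, which adds background dropout and narrows the range available for detecting a drug effect. Cells lacking p53 also depend more heavily on ATR-mediated checkpoints.

Report the recovery as six of seven versus two of seven, with the guide-level fold changes alongside, and favour the knockout line for finding sensitizers at this dose.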